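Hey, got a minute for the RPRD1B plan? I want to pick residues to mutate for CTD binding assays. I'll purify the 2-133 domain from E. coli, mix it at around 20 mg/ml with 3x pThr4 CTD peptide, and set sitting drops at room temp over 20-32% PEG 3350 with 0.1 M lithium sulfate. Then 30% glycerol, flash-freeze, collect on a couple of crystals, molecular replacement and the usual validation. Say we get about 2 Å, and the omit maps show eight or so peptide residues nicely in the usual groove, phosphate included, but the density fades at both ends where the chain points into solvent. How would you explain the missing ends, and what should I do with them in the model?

Electron density is an average over many copies of the complex. Residues held in the groove occupy the same position in each copy and appear clearly, while residues extending into solvent adopt many conformations and fade. A well-defined core of about eight residues with weak ends is typical of a bound CTD peptide.

Low occupancy would weaken the whole peptide, so it fits poorly with a clear core and phosphate. The mixture also contains roughly 1.3 mM domain and 4 mM peptide, enough to favour binding even at modest affinity. Sulfate can mimic a phosphate, but continuous omit density from the threonine would settle that. Peptide trimming is possible, although unlikely with purified components and unnecessary to explain fading exactly where contacts end.

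Concentrated protein and crystal packing could produce an oligomer absent from solution. That would affect mutant selection only if a neighbouring molecule reshaped the groove or supplied important peptide contacts. Binding in the usual groove with solvent-facing ends argues against this, and inspection of symmetry mates will identify any lattice contacts.

The missing ends are therefore most likely present but disordered. The model should include only residues supported by density, including pThr4, with B factors allowed to rise towards the ends. The remaining residues should be left unbuilt, without zero-occupancy placeholders or an artificial terminal carboxylate at the break. The full peptide sequence should still be deposited, with those residues recorded as unobserved. Mutations should target exposed side chains contacting the phosphate and ordered core, and the binding assays can keep the full-length peptide.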